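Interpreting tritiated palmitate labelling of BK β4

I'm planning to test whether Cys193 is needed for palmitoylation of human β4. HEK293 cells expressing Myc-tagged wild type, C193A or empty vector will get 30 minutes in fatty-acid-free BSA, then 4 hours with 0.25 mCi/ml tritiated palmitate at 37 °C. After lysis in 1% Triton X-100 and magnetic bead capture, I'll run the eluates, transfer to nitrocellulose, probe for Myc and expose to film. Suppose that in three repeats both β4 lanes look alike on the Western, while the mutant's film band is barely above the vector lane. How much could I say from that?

The first thing to consider with a faint mutant band is whether there is simply less protein, since a substitution can reduce expression, stability or recovery. Your design addresses that directly, because the Myc signal and the tritium come from the same captured material on the membrane. To explain a fall almost to vector background, the mutant would have to be many times less abundant. Comparable, unsaturated Western bands in three repeats make that very unlikely.

Next, tritium is not automatically proof of a palmitate thioester, as cells can metabolize the label and incorporate it elsewhere. Over four hours that should be a minor contribution. Also, label recycled into amino acids would mark both proteins about equally, so the nearly blank mutant lane shows that it accounts for little of the wild-type signal. Sensitivity to neutral hydroxylamine would confirm the linkage, but your comparison does not depend on it.

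Finally, C193A could act indirectly, by altering folding or keeping β4 away from the enzyme that modifies another cysteine. Mutagenesis cannot strictly exclude that. However, this is a small substitution at a cysteine near the cytoplasmic end of the second transmembrane segment, a typical position for S-acylation, and the protein accumulates normally. Loss of the acceptor site is much the simpler explanation.

You could therefore say that Cys193 is required for most or all detectable palmitate incorporation into human β4 in HEK293 cells, and that it is very probably the main palmitoylation site. Film is insensitive to weak signals, so I would describe the mutant as reduced to near background, leaving room for minor labelling elsewhere. The experiment does not tell you what fraction of wild-type β4 is palmitoylated, and directly demonstrating attachment at that residue would take site-specific analysis such as mass spectrometry.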